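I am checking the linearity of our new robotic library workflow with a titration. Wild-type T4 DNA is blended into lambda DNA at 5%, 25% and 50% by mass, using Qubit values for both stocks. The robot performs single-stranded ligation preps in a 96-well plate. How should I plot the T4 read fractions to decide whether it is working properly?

Plotting against nominal fractions is customary, but here it would make a sound robot look biased. Qubit seems to report only a third of T4's glucosylated, hydroxymethylated DNA, and ligation recovers much of the unintended surplus.

Convert each nominal fraction f to 3f/(3f + 1 − f), and plot against those values: about 14%, 50% and 75%. The 3 is provisional, so replace it with the clean T4 stock's absorbance-to-Qubit concentration ratio divided by lambda's. Points somewhat below the line may reflect a remaining penalty from the library chemistry.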